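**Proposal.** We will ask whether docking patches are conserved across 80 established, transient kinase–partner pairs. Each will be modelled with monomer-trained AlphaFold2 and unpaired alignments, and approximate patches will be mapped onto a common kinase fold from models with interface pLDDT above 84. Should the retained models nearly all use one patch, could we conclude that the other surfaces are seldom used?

**Review.** This survey counts only the cases that its own instrument feels sure about. When certainty tracks precision, that rule can exclude answers that are imprecise but correct, and the survivors need not represent the whole.

A medium-accuracy model would locate a patch well enough, yet interface pLDDT can confuse it with a wrong model. If partners at a second patch tend to be modelled less precisely, that patch would wrongly appear rare.

Interface energy can distinguish near-native from incorrect poses more cleanly, probably because the incorrect ones often have so little contact. Interface pLDDT nearly matches it only for high-accuracy poses, and otherwise offers little over pTM. Experience elsewhere is mixed, so the applicants should first compare the scores on solved kinase complexes.

They should relax every model in Rosetta FastRelax, with fixed-strength coordinate constraints on backbone and side chains, and calculate REF15 cross-interface energy in InterfaceAnalyzer. Starting from a cutoff near −16, they should redraw the map to include good-energy models of middling confidence, and report the remaining pairs as unresolved.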